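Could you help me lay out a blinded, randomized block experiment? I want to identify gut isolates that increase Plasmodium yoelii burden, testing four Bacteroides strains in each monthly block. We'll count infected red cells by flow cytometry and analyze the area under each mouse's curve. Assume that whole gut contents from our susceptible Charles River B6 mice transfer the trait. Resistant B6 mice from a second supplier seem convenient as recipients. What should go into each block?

Build the blocks from your Charles River mice, made resistant with vancomycin. An isolate that raises burden in those animals can leave untreated mice from another supplier unchanged. Cytometry and randomization cannot recover a response that the recipient never makes.

Randomize cages within every block to no treatment, antibiotic only, or antibiotic followed by one of the four strains. Supply vancomycin in the drinking water at 0.25 g/L for two weeks, with a weekly change, then withdraw it. On each of the next eight days, resuspend a 10 mL, 48-hour anaerobic culture in 1 mL of saline and gavage 200 µL per mouse. Give the antibiotic-only group saline, and challenge everyone after the dosing period. It is this complete procedure that is known to work, so keep it intact.

Verify that the drug depletes Bacteroides and that antibiotic-only curves stay low. Then compare each strain with its own block's antibiotic-only group, using the untreated mice to judge how fully susceptibility returns. Advance the strains that raise burden there, even if they do nothing in the second supplier's mice.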